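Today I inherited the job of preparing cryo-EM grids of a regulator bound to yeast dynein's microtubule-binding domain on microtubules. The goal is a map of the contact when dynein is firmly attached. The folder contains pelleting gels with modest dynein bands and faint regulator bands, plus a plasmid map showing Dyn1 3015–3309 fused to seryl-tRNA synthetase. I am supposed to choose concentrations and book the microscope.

I should hold off booking, because this construct is unlikely to give the state we want to map. A start at 3015 produces the weak 89:82 alignment of the stalk helices. Adding more protein might fill the lattice, but even at equal occupancy the weak form can recruit less regulator.

After confirming the junctions, I have two routes. If the regulator needs only the globular domain, I can graft residues 3097–3220 straight onto the synthetase's helices, using 23 outgoing and 29 returning residues and no flexible linkers. That should improve microtubule affinity by nearly an order of magnitude. If it touches the stalk, I need 3019–3309 in the 85:82 alignment, locked by a K3077C/A3250C disulfide. Conditions must then stay non-reducing all the way to freezing.

Since the contact is unknown, I will make both and compare their microtubule affinities in one assay. Then I will choose concentrations from plots of recruited regulator against bound fusion, with a regulator-only microtubule control. The graft's conformation is inferred from affinity, so I must also examine that in our map.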